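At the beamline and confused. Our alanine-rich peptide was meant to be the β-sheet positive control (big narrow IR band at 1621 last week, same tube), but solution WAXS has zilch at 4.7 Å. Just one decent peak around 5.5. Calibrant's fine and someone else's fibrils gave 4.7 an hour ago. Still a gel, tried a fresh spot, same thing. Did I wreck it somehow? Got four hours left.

I doubt you've wrecked it. β-sheet fibrils can show nothing at 4.7 Å in solution, possibly because oblique packing removes the reflection while the strands stay the same distance apart. Alanine's small side chains let β-sheets stack at about 5.3 to 5.5 Å, well below the usual 8 to 12, so that is probably your sheet spacing. Your narrow 1621 band is good evidence for β-sheet.

I'd spend up to an hour like this:

1. Look near 4.4 Å (q about 1.43 Å⁻¹) and 3.7 Å (about 1.70 Å⁻¹), where polyalanine-like packing can give other reflections. Both sit on the rising water background, so oversubtraction can hide them. Use buffer in the same cell if possible, and check that a real peak survives changing the background scale by a percent or so.

2. Check for strong low-angle scattering from fibrils, and inspect the 2D image. Loading a gel can align the fibrils and send the strand reflection into a gap or off the detector. If you see arcs or a low-angle streak, integrate in sectors and remeasure with the sample turned 90° about the beam.

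3. Improve the statistics with 10 to 20 short exposures on fresh spots, and equal time on buffer. Compare the frames for radiation damage before averaging.

4. If you still have only one peak, spin some gel at top microfuge speed for 15 minutes and measure any pellet. Start a little drying into a film or stalk now as a fallback. That removes most of the water background, though spacings may shrink slightly. An aligned stalk also tests the stacking assignment, since 5.5 Å should lie across the fibre axis.

Then move on to your real samples, whether or not a second peak appears, as 5.5 Å may be all this peptide gives. The other group's fibrils already show that the setup can detect 4.7 Å, so ask to use their pattern as your positive control. Don't score your other peptides as negative on a missing 4.7 Å peak alone, especially if they are alanine-rich too.

Save some gel and repeat the IR promptly at home, since assemblies can reorganize over days. If 1621 is still there and electron microscopy shows fibrils, report β-sheet fibrils, with 5.5 Å tentatively assigned to sheet stacking.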